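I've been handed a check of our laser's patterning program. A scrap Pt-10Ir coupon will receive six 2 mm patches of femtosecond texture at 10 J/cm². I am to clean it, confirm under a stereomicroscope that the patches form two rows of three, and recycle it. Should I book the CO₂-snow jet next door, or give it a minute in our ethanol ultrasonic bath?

Fragile relief will be cleaned before anyone inspects it, which makes me pause, since cleaning can take away real structure and leave no clear sign. At this fluence, sonication can cost fragments of 5–10 µm, along with some charge storage and capacitance. For a working electrode I would choose snow.

To mislead me, though, the loss has to affect the thing I'm judging. Each patch is at least two hundred times wider than those fragments. Chipping may well happen, but it cannot erase a patch or move it to another row, and the coupon has no later use. I'll sonicate for a minute, dry it and check the layout.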